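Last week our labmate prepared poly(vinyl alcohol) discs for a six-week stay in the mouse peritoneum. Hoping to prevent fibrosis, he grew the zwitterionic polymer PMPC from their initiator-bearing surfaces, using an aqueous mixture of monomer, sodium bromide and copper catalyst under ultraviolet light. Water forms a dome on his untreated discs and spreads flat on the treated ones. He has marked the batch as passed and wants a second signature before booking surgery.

I would not sign yet. His mixture contained nothing to keep the chains short, so the layer may be micrometres thick. Such discs can wet perfectly and still provoke capsules several times thicker than bare discs do, probably because the growth roughens them.

He should compare treated and untreated discs at identical optical profilometer settings. A severalfold rise in roughness calls for a new batch, and the essential change is adding sacrificial initiator. The degree of polymerization is approximately conversion times the ratio of monomer to free initiator, and he wants about ten.

A suitable aqueous bath contains 500 mM monomer, 50 mM 2-hydroxyethyl 2-bromoisobutyrate, 10 mM NaBr, and CuBr₂/tris(2-pyridylmethyl)amine at 1:4. He should pilot catalyst loadings below 50 mM, sparge with argon for at least 30 minutes, irradiate at 365 nm for 20 hours, wash thoroughly and check residual copper.

I would pass discs that show surface phosphorus and no added roughness, even though water will still form a dome. Animal evidence is narrow, so bare controls must go in too.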